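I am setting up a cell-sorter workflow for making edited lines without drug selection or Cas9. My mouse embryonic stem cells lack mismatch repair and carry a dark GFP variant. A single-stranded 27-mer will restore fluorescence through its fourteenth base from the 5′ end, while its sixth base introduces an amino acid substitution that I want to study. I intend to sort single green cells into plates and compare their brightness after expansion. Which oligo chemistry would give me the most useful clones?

Most people would first cap the ends and choose whichever oligo gives the most green cells. That can be misleading here, because the sorter selects for base 14 and does not confirm base 6.

With a 25-mer in cells like yours, a change at base 5 reaches only about a tenth of selected clones. Terminal phosphorothioates leave retention unimproved. A locked nucleic acid (LNA) or acridine on the end produces more edited clones, but most still lack the outer change. What works is three phosphorothioates just 3′ of that change, which takes retention to roughly nine tenths. Your layout is close enough that I would expect trouble, although I would treat the shifted block as a candidate until you have read some clones.

1. Order a reference 27-mer with both substitutions and an LNA at base 14.

2. Order a second that also has phosphorothioates at linkages 6–7, 7–8 and 8–9. Check these positions on the order form with particular care. In the 25-mer, sliding the block three bases inward drops retention to about half.

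3. Transfect equal numbers of cells with equal amounts of each oligo, and sort both samples using the same gate. Include dim green cells, since your substitution might alter brightness.

4. Count the green clones that grow out, and express that count per starting cell, allowing for how much of each sample you sorted.

5. Sequence about 20 clones from each sample. Green clones with the original base at the outer site are the losses you are looking for.

6. Multiply each clone yield by its fraction of double edits. The purer sample will not necessarily contain more double-edited clones in total.

If the reference oligo already carries base 6 in, keep it. If the protected oligo gives a clearly higher fraction and enough clones, use that one, and compare brightness using clones whose sequence you have confirmed.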